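When two spots overlap under a microscope, does one belong to the other? Cell membranes have small pits called caveolae, often right beside pits coated with clathrin. A protein on a clathrin rim can appear caveolar until you label the clathrin too. Any method that merges neighbouring sources can award the signal to the wrong one.

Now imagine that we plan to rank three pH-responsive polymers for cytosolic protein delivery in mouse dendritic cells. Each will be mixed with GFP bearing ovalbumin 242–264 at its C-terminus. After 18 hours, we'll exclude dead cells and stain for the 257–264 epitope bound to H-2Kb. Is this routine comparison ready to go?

Our stain also merges two possible sources, so the one we care about may be overcounted. Epitope that crossed the cytosol is our true caveolar protein. Epitope loaded straight from the medium is the protein next door. A polymer that delivers nothing might earn a respectable score. And an extra colour for the neighbour won't rescue us, because both routes end on the same surface molecule.

So we aren't ready. With human MHC-I, an antibody-fused epitope whose C-terminus is already finished loads from outside. We should suspect our GFP fusion, and test it for 3 hours at 4 °C, where staining would indicate that shortcut. To close it, continue the native sequence past the epitope. The human case needs at least seven residues for processing, ideally 13–16, so try several endings, including 277 and 280. Take whichever stains best at 37 °C while staying blank in the cold, and, because dendritic cells can also process antigen within endosomes, rank the polymers only after confirming that each one's signal depends on the proteasome and the peptide transporter TAP.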